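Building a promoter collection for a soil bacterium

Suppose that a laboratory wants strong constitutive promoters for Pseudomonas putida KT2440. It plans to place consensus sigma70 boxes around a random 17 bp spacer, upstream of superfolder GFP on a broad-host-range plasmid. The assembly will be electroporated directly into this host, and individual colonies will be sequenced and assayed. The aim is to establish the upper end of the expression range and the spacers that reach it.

A colony assay describes only the variants that form colonies. In E. coli, promoters of this design driving mVenus on a p15A plasmid yield clones that mostly carry the extended −10 motif. Dim clones are enriched along with bright ones, so contrasting them conceals the skew, and weakening translation is no dependable safeguard. Whether the same happens in P. putida or at other copy numbers is not established, so the laboratory must check its own system.

Prepare three libraries in parallel: the intended one, the same pool without promoter boxes, and one with a suboptimal spacer such as 15 bp. Use equal DNA amounts and one preparation of competent cells. Count colonies, sequence clones from each library, and compare motif frequencies at every position with the controls and with chance.

When yield and composition agree with the controls, analyze normally. Poor yield alone warrants a fresh assembly, while skew without a promoter suggests synthesis or cloning bias. When only the intended library is skewed, regard it as selected and give its highest expression as a lower bound.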